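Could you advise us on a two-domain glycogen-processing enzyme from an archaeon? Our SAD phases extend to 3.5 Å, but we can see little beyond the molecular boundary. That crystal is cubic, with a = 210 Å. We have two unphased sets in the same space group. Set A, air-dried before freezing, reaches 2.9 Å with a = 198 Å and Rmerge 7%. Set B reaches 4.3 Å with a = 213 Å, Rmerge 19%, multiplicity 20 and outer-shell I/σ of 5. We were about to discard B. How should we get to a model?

Keep B and average with it first, saving A for later. A has lost about 16% of its volume, which can mean that the domains have moved. Cross-crystal averaging needs matching density within the mask, and refining one operator cannot undo a bend.

1. Rank partners by cell difference. B is 1.4% longer and A is 5.7% shorter. B's difference can be enough, whereas a truly isomorphous crystal would add little.

2. Judge B by I/σ and Rpim, since Rmerge rises with multiplicity. Rpim ≈ Rmerge/√(multiplicity − 1) = 19%/√19, or about 4.4%, which is usable.

3. Apply density modification to the SAD map, place tentative helices and draw a mask around them.

4. Index the sets consistently and run DMMULTI, supplying only amplitudes and sigmas for B. Start with the molecule in the same orientation and position relative to the symmetry axes, and refine that operator.

5. Look for better connectivity and new secondary structure. Aim to recognise the fold, assign domains and dock homologues roughly. Side chains are unlikely, and one domain may stay poor.

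6. Cut out each domain's averaged density and search A with the pieces separately by molecular replacement. Density avoids the errors of crude coordinates. If one piece searches badly, suspect an internal hinge.

7. Check marginal hits geometrically. A top solution with a Z-score near 6 may be right if it adjoins the confidently placed domain. Calculate phases from the combined solutions, build fully only if both domains become interpretable, and confirm with Rfree.

This order rests on limited experience, with hinge motion a likely but unproven explanation, so do not treat the percentages as cutoffs. Let the maps decide. Once you have reliable masks and operators for each domain, A can be a valuable averaging partner too.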